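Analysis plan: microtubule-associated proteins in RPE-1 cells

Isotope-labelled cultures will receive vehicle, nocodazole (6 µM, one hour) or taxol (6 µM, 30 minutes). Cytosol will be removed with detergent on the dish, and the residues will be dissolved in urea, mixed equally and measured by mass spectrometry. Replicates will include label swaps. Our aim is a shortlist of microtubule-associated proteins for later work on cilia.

We will calculate normalised log2(drug/vehicle) ratios and interpret them as net redistribution among all retained structures. A depletion-only analysis would miss binders whose gain on nuclei outweighs their loss from microtubules.

Quality control will require nocodazole to deplete tubulin and EML4 or MAP4. Dynein, dynactin, BICD2 and LIS1 will serve neither as references nor as positive controls, because we expect them to rise, probably through nuclear envelope recruitment. That expectation rests on limited evidence and will be checked in our cultures.

Proteins will be ranked by nocodazole depletion, and sliding windows of ten will be tested for microtubule annotation enrichment. The cut-off will fall where enrichment disappears for ten consecutive windows. Taxol enrichment will not be required, since taxol displaces some true binders.

Proteins that increase will form a separate relocation list, with priority given to complexes moving together. Candidates from both lists will be imaged with and without nocodazole, before and after extraction, starting at the nuclear rim for those that increased. No unchanged or increased protein will be declared a non-binder.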